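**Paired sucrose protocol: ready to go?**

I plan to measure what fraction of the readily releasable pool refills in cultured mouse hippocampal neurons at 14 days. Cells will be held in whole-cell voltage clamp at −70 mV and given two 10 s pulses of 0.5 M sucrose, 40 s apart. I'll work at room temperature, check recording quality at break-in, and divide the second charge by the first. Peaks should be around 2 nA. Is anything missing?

**Best answer**

Your second measurement comes through a recording that has already endured a harsh stimulus. When a treatment can reach the steps that produce a signal, changes in those steps get credited to the biology. Anti-androgen drugs, for example, can brighten a viability dye in prostate cancer cultures without adding any cells, apparently because each cell converts more dye.

Your signal depends on the electrical connection between pipette and cell. If its resistance rises, large currents lose driving force, so the second response shrinks and refilling looks less complete than it is.

Sucrose itself can raise this access resistance, roughly twofold by a second pulse 40 s later. That figure rests on limited evidence, so measure your own. Add a 5 mV hyperpolarizing step about 100 ms before each pulse, and divide the step size by the peak capacitive current. An extra check at the end could miss a reversible rise. Use compensation where stable, set exclusion limits beforehand, and report both resistances. Then present the uncorrected ratio as relative recovery, for comparing similarly recorded groups, rather than as the fraction refilled.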